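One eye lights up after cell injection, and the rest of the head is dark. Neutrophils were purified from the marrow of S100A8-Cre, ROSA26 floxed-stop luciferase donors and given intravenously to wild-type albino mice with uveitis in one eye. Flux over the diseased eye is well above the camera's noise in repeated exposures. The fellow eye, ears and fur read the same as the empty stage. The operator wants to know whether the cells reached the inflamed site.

Yes, read the signal as the arrival of donor cells, and keep the present line.

S100A8-Cre causes difficulty when the imaged mouse itself carries the driver and reporter. Its exposed skin then glows, possibly hiding the eye, and even a neutrophil-rich infiltrate may give no reliable contrast. That situation calls for LysM-Cre and for scaling the difference between eyes to fur brightness.

These recipients are wild type. Their tissues make no luciferase, so the transferred cells are the only source of reporter light. There is no host glow to overcome, and dividing by a fur value close to zero would only add noise.

Proceed with routine quantification. Keep the cell dose, luciferin dose and imaging delay constant. Draw equal regions over both eyes, subtract instrument background, and compare the diseased eye with its fellow and with sham-injected eyes in other recipients. Report the flux as a relative measure of donor cell accumulation. If you need cell numbers, or proof that the cells lie inside the globe, use flow cytometry or sections.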